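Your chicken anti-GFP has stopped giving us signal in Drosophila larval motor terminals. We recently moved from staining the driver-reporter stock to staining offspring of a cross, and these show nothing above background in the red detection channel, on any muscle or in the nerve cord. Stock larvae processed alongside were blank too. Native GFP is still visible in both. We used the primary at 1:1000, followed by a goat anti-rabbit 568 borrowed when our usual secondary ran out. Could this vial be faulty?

The vial is probably fine, because the secondary is the likely problem. Goat anti-rabbit will not recognize a chicken IgY primary, which explains why both the stock and the offspring are blank while native GFP remains visible.

Please repeat with a goat or donkey anti-chicken IgY secondary, such as a 568 conjugate, at about 1:500 for two hours at room temperature. Keep the primary at 1:1000 overnight at 4°C, and include stock larvae as a positive control and one preparation without primary.

You may also be able to save the existing fillets. If they are mounted in a non-hardening medium, float off the coverslip in PBS, wash three times for 15 minutes in PBS with 0.1% Triton X-100, reblock and add the anti-chicken secondary. The primary should still be bound, making this the quickest test. While waiting for the secondary, you could image native GFP or pair a rabbit anti-GFP with the borrowed reagent.

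If the stock remains blank with the correct secondary, check that secondary and the red channel using another chicken primary, and try our antibody at 1:500. Should it still fail, send us the lot number and storage details so that we can look into a replacement.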